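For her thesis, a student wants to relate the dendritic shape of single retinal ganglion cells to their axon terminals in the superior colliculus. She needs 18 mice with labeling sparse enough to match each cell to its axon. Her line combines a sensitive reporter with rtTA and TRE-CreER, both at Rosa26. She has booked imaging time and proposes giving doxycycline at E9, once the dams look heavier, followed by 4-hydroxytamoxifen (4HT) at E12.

**Which decision most threatens her projection map?**

Waiting until E9 is the main risk. A Tet promoter that stays inactive through early development can stop responding, probably because it is epigenetically silenced. Starts later than about E5 usually leave few or no cells to trace. A larger injection cannot compensate, since 4HT only activates existing CreER.

**What schedule should she use?**

She should start doxycycline at E2–E4, timed from the plug, although recombination is not wanted until E12. She can pilot 1 mg/mL in water from E3 to E13 and titrate a single intraperitoneal 4HT dose at E12. Doxycycline-only litters will reveal background, while doxycycline from conception plus 4HT provides a positive control. The window is only coarsely defined, so she should confirm labeling before scaling up.

**How many mice should she collect?**

She needs at least N/p, where N is 18 and p is the fraction of pilot mice with matchable cells and axons. If p were one third, she would collect 54 across several litters. Some blanks are normal even with an early start.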